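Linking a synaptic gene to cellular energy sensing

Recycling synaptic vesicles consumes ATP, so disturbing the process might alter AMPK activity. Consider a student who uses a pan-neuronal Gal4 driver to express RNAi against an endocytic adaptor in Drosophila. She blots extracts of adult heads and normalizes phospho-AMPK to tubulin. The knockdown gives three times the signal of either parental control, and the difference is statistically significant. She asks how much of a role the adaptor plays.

Her comparison changes two things at once, since only the experimental flies lose the adaptor and only they express a hairpin. The latter can by itself produce a two- to threefold increase in head phospho-AMPK. Another hairpin against the adaptor would carry the same ambiguity.

The proper reference is the same driver expressing a hairpin with no fly target, matched in construction, insertion site and background. She should rear and blot these flies with her original genotypes and a few driven hairpins against unrelated genes, also probing total AMPK. Two ratios follow:

Hairpin effect = non-targeting signal ÷ driver-only signal

Gene effect = knockdown signal ÷ non-targeting signal

If the first were 2.5, her threefold rise would shrink to a gene effect of 1.2. It is this second ratio that needs a statistical test and confidence interval. A knockdown clearly above all the control hairpins suggests specificity and merits confirmation by mutation or tissue-specific CRISPR. One among them leaves the question open.

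The hairpin effect has been documented only under narrow conditions, so each laboratory should measure its own.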